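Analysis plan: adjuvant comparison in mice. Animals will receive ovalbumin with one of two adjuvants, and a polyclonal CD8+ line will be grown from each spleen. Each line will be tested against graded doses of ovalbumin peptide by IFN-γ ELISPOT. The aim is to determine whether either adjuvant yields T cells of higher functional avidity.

Each line will contribute an EC50 and the lowest concentration giving at least twice background. Dilutions will run from 4 µM to about 10 pM, and further if any line remains positive. Several no-peptide wells per line will show whether backgrounds are comparable between arms. Because larger responses remain detectable at lower doses, we will also subtract background, divide each curve by its own top response and compare all scaled curves between arms.

EC50 alone can miss a difference: Gag293-specific CD4+ lines from HIV controllers respond to much less peptide than those from treated patients, despite similar EC50s. Why would that happen? Probably because the lower-avidity majority determines the midpoint, while a few high-avidity cells keep responding when peptide is scarce. Whether mouse CD8+ lines do the same is an open question, which the full titration lets us examine.

If the arms differ at low doses after scaling, we will report that difference with EC50. If the scaled curves overlap, we will judge avidity by EC50 and present magnitude separately.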